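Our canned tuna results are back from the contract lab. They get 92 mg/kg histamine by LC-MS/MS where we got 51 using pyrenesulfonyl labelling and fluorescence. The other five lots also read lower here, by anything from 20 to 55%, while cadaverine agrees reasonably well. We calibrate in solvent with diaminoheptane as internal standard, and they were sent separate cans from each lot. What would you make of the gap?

Your method is probably under-recovering histamine. Cans vary widely, but that would rarely put all six lots low. Use the contract results for lot decisions meanwhile.

Diaminoheptane tracks cadaverine much better than histamine, so losses can go uncorrected. Spike the equivalent of 100 mg/kg before and after extraction:

- If both recover poorly, the likeliest cause is matrix suppressing labelling, with tuna's abundant histidine competing for reagent. Dilute five- to tenfold, check the reaction pH, add more reagent and calibrate in matrix.
- If only the earlier spike is low, extract twice and pool.
- If both recover well, check your stock, remembering that histamine dihydrochloride is only 60% free base.

Also run histamine alone, since this label can give it three widely separated peaks, one just after cadaverine. Sum them in standards and samples, as their proportions might differ in tuna.

Confirm by splitting one homogenate between the labs, alongside a fish reference material. If suppression persists, use standard addition.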